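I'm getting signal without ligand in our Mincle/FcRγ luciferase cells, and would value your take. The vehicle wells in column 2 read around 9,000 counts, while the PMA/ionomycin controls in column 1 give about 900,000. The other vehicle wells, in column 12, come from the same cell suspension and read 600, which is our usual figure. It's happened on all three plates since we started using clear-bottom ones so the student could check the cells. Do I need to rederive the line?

No, this looks like light leaking from column 1 through the clear plate bottom. About 1% crosstalk would explain the 9,000 counts, and column 12 shows that your cells' baseline is normal.

1. Return to solid white plates, or transfer lysates into one for reading. The student can inspect a parallel clear plate.
2. Leave one or two empty columns beside the PMA/ionomycin controls.
3. To confirm, put cell-free wells beside the bright ones. Signal there indicates crosstalk. If column 2 instead stays high when transferred to isolated white wells, suspect PMA/ionomycin carryover, and add those controls last with fresh tips.

For the existing plates, use column 12 as your baseline, and repeat any weak samples that sat next to very bright wells.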